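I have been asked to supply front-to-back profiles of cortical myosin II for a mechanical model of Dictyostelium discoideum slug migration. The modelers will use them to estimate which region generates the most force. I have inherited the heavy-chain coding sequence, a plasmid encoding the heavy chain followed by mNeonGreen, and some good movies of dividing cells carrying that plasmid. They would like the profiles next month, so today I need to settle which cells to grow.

Those profiles need a label that survives development, and dividing cells cannot tell me that. This plasmid leaves mNeonGreen's C-terminus free, so most fluorescence could vanish in slugs, and the model would read darkness as low force. I will build mNeonGreen, linker, heavy chain, stop codon, and use Achilles if the tag must go last. Other labs' findings are mixed, and reversal is unproven for myosin. I will therefore compare slug-to-growth brightness ratios for both orders against a matched Achilles fusion before sending any numbers.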